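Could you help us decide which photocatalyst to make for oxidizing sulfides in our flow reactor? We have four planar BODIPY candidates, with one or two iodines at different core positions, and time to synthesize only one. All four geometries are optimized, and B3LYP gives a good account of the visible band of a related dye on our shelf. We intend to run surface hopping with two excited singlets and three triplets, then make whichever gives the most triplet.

A ranking from those runs could put the wrong dye first, because it would probably omit the states through which iodine acts. The low ππ* states have mutual spin–orbit couplings (SOC) of only a few cm⁻¹. Their strong partners, at hundreds of cm⁻¹ or more, are iodine lone-pair nπ* states about 2 eV higher. B3LYP can lower these charge-transfer states by over 1 eV, so merely adding them would inflate the mixing, which scales roughly as (SOC/gap)².

Here is what I would do for each candidate.

1. Compute about ten singlets and ten triplets with ADC(2) at the ground-state geometry. Add roots until you have every iodine's nπ* states and the lowest C–I πσ* and nσ* states.
2. Repeat with several functionals, including M06-2X and BHLYP. Keep the triple-zeta basis and iodine pseudopotential identical, and use the Tamm–Dancoff approximation if your trajectories will.
3. Pair the states by orbital character. List energy, order, SOC and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, where c_ia are normalized amplitudes for excitation from orbital i to a. A Λ below 0.3 suggests charge transfer.
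4. Discard functionals that put nπ* or σ* states much too low. This is the decisive step. Rank the survivors on singlet and triplet energies and ordering, tolerating an S1 that is 0.4 eV or more too high. Use B3LYP separately for absorption.
5. Set the number of propagated states from your table, so that the strongly coupled high ones are included.
6. Follow energies and SOC toward the excited-state minimum, against ADC(2) if you can afford it. Test out-of-plane bends too, since they mix iodine character into the ππ* states.

This approach has been checked on very few dyes, and its ability to rank close relatives is unproven. Rerun your top two with a second acceptable functional. If they swap places, treat them as tied and make the easier one.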